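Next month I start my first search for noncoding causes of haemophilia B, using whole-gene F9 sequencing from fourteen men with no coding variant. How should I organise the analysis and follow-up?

I would check the promoter and structural variants first, then splicing and the 3' UTR.

1. Confirm isolated factor IX deficiency, and collect pedigrees and historical levels. Improvement after puberty suggests haemophilia B Leyden, caused by promoter variants.
2. Cover the whole gene, about 33 kb, plus several kilobases on each side. Inspect depth and split reads for deletions, duplications, inversions and mobile element insertions. A repeatedly failing amplicon may mark a rearrangement.
3. Keep hemizygous variants below roughly 0.01% frequency and absent or nearly absent in gnomAD males. Check the EAHAD F9 database, remembering that older promoter papers use legacy numbering.
4. Compare the men for shared variants and haplotypes, as some may have a founder allele.
5. Run SpliceAI across the introns, reviewing scores from about 0.1. Damaging branchpoint variants can score zero, so shortlist them separately with BPHunter. Regardless of score, flag any new AG between a branchpoint and its acceptor, and inspect the polyadenylation signal.
6. Confirm candidates and test segregation. Use minigenes for splicing and luciferase reporters for promoter or UTR changes, in Huh7 or HepG2 cells with wild type and known pathogenic controls. Blood RNA is unreliable because F9 is expressed mainly in liver.

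For unsolved men, move to long-read or whole-genome sequencing. Request relatives' samples and consent now, since these often take longer than the analysis.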